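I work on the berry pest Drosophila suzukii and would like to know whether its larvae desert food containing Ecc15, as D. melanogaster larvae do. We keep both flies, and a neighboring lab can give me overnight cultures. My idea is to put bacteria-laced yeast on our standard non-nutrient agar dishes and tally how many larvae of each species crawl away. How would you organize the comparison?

Change the dishes to LB or apple-juice agar first. On non-nutrient agar, even melanogaster stays in this food, so you would learn little about suzukii. The working explanation is that overnight bacteria need nourishment from the plate, beyond anything the paste offers, to start making repellent cues.

For each 0.5 g of yeast, add 100 µL of cells adjusted to OD600 200 in PBS. Dispense 100 µL per dish and hold it on the nutrient surface for half an hour at room temperature. Transfer at least 40 rinsed second instars, cover them from light, and tally departures at intervals for 2.5 hours or longer. Do three independent rounds with three dishes per treatment.

Give both species clean yeast and density-matched heat-killed Ecc15 and harmless E. coli on that same agar, plus live Ecc15 on your original dishes.

Melanogaster is your positive control, and roughly four-fifths or more should leave on LB. I cannot promise that suzukii will follow. If it stays, try the other nutrient agar and longer observation, and restrict your claim to those conditions.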